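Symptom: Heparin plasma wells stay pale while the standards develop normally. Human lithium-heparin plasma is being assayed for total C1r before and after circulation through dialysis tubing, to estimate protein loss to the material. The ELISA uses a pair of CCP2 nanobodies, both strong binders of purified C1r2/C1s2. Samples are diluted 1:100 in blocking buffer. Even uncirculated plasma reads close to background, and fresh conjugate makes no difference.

Likely cause: Heparin prevents clotting without removing calcium, so C1r can remain in the C1 complex, where the CCP2 epitopes are probably inaccessible. Binding to purified tetramer does not establish access once C1q is present, and dilution is an unreliable way to separate the components.

Remedy: Dissociate C1 by chelation.

1. Include 1 mL of 0.5 M EDTA per 100 mL of PBS containing 0.05% Tween-20 and 0.5% BSA. This gives 5 mM EDTA. Leave calcium out.
2. Dilute the plasma 1:100 in this solution, then further as needed to fall within the curve. Make the standards in it as well.
3. Capture for two hours at 37 °C, then wash and detect.

Verification: Support for this fix is limited, so confirm it in your own plasma. Assay plasma and purified C1r in both the old and new diluents. A rise restricted to plasma points to uncovered epitopes. Before reporting losses to the tubing, make sure that more EDTA gives no further rise and that different dilutions yield the same corrected concentration. Good spike recovery cannot show that the plasma's own C1r is accessible.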